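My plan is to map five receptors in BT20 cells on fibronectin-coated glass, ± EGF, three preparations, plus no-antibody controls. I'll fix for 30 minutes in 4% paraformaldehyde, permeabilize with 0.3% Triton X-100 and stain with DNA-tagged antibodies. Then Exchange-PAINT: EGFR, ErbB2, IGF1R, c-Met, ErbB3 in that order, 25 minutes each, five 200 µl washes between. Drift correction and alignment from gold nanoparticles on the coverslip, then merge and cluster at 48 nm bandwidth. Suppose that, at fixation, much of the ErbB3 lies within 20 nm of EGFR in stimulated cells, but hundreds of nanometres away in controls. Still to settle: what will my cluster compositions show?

Picture an ErbB3 molecule sitting beside EGFR as the fixative takes hold. Over 30 minutes it becomes crosslinked to neighbouring proteins, while signalling and trafficking stop. Triton then removes much of the surrounding lipid, leaving it in a protein network anchored to the fibronectin. Formaldehyde can leave some membrane proteins mobile, so could the antibodies rearrange it during staining? To erase your contrast, much of the ErbB3 would have to leave EGFR, or travel hundreds of nanometres to join it in controls. Small local adjustments are much more likely after this fixation.

The molecule then waits at least 100 minutes between the start of the EGFR round and its own, through twenty washes. Imagers come and go on other docking strands without disturbing it. The gold corrects movement of the coverslip, but would miss the cell deforming relative to the glass. That movement would need to approach your 48 nm bandwidth to split true neighbours, and be several times larger to mix the control populations. A fixed, well-spread cell under gentle buffer exchange should move less than that, and a lifting edge would show as a shared local offset between channels.

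Its antibody could also dissociate during the wait. However, an antibody that survived the staining washes will generally stay for another couple of hours. Modest loss would lower ErbB3 counts in both conditions without moving the remaining signal.

Your receptor should therefore be measured essentially where it was fixed. Even with roughly 10–20 nm of label displacement, neighbours within 20 nm will usually merge at this bandwidth. Expect more mixed EGFR–ErbB3 clusters after EGF, and mostly separate EGFR-containing and ErbB3-containing clusters in controls. That shows EGF-dependent proximity, although it does not resolve heterodimers, and your supposition does not determine where the other three receptors will fall.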